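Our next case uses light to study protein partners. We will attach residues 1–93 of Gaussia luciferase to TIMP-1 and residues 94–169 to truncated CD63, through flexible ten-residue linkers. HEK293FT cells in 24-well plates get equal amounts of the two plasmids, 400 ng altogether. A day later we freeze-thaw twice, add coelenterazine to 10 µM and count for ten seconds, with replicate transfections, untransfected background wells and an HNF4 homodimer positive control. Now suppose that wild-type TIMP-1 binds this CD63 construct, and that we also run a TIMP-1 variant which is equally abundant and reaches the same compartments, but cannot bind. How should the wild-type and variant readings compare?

We should see clearly more light from wild-type TIMP-1 than from the variant, which should read much closer to the untransfected wells.

Neither luciferase fragment has appreciable activity alone. When TIMP-1 binds CD63, it holds the two fragments close together, and the flexible linkers let them fold into an enzyme that oxidises coelenterazine and emits light. The variant carries the same fragment but cannot tether it to its partner.

We might wonder whether overexpressed fragments could find each other unaided. Some will, so the variant may read above background. To erase the difference, though, this spontaneous assembly would have to be about as efficient as assembly within a bound complex. These Gaussia fragments associate poorly by themselves, whereas binding raises their local concentration enormously. Moreover, our variant is equally abundant and occupies the same compartments, so chance encounters contribute about equally in both sets of wells. Only the wild type gains the additional signal from binding.

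We therefore subtract the untransfected reading, which covers instrument noise and coelenterazine autoluminescence, and compare the means of the replicate transfections, with the HNF4 homodimer confirming that the assay is working. The exact ratio depends on affinity, expression and the geometry of the complex, but the excess of wild-type over variant light is our readout of TIMP-1 binding to CD63.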